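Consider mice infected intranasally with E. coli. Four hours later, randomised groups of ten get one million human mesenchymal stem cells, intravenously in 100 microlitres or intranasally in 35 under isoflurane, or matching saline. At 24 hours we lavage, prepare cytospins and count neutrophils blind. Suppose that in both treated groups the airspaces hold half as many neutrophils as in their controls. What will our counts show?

Lavage washes a sample of the free cells out of the airspaces. If we instil the same volume and recover a similar amount from each mouse, the yield of neutrophils tracks the number that were there. The cytospin spreads those cells on a slide, where we recognise neutrophils by their segmented or ring-shaped nuclei. Multiplying their fraction by the total cell count in the lavage gives us neutrophils recovered per mouse.

We might wonder whether the route of dosing complicates this. Intravenous stem cells mostly lodge in the lung's small vessels, whereas intranasal cells arrive on the air side, with some left in the nose or swallowed. The numbers reaching the airspaces could therefore be quite different. However, delivery helps determine how large an effect each treatment has, and here we have already supposed that effect to be a halving in both groups. To distort the reading, the route would have to change how we recover or identify neutrophils in treated mice relative to their controls. Stem cells are large and mononuclear, so we will not mistake them for neutrophils, and any effect of the fluid or anaesthetic is shared by the matching saline group.

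Our counts will therefore show about half as many neutrophils in each treated group as in its own control. If, for illustration, the intravenous saline mice yield two million, their treated counterparts will yield about one million. The intranasal controls may start from a somewhat different level, but the ratio will be the same. The percentage of neutrophils on the slides may fall by much less than half, because the total cell number falls too. Individual mice will scatter, so with ten per group we should expect a reduction in absolute counts of roughly 50 percent by either route.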